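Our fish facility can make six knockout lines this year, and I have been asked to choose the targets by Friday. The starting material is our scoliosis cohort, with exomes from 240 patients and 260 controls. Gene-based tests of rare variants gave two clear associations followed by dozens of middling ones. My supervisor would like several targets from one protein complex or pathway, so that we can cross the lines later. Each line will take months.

Those months depend on the shortlist I feed HotNet2, since it mostly just retains connected genes from my input. If I offer 50 or 100, over half of what comes back could be irrelevant to scoliosis. If I offer only significant genes, I lose their modest partners and may get no run at all. A local false discovery rate elbow is too unstable to trust.

So I will order the m p-values, smallest first, and compute q(i) = min(m × p(j)/j) across j ≥ i. Network genes with q < 0.5 go in. Most likely fewer than 20 will manage that, in which case the 20 best-ranked network genes go in anyway. Their heat is −log p, and everything else gets zero.

I will show my supervisor all four δ threshold results, favoring persistent genes whose own variants look convincing. Our two hits remain candidates even if they are isolated and disappear from the output.

The support for this rule is simulated, so before committing tanks I will rerun the entire pipeline, selection included, on shuffled diagnoses.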